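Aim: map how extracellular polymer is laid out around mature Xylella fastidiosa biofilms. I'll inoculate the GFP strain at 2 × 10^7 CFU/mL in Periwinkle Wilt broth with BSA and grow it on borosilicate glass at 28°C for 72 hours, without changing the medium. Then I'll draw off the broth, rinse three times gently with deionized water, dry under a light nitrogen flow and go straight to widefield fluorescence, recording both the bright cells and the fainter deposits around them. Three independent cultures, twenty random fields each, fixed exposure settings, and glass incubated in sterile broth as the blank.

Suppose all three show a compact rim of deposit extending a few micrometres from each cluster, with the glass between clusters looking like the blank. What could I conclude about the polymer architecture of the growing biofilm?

Let's start with what makes a pixel bright. GFP reports the cells, and nothing here labels the polymer. Polysaccharide has little fluorescence of its own, so a faint deposit could be trapped medium components, GFP from damaged cells, or just scattered light from a bright cluster. Sterile broth on glass has no cells to leak or glow, so our blank can't distinguish these. Equally, glass that looks blank could carry nonfluorescent polymer.

Next we ask what survives to be imaged. The growing biofilm can include both tightly bound capsular material and loose, highly hydrated or soluble polymer, such as Xylella's xanthan-like gum. We remove the broth and rinse three times in deionized water without fixation. Being gentle limits shear, but it doesn't stop dissolution, and each exchange drags an air–water interface over the sample. The loose fraction could be largely lost, and that is exactly the material that might extend between clusters.

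Then we dry it. A gel that is mostly water collapses, while the last liquid retreats around the clusters and leaves its solutes there. That can readily make a rim a few micrometres wide, the full size of our supposed feature. So a biofilm with an extensive loose matrix, one with a compact coat, and even clusters with little matrix could all give this picture. Three cultures would simply reproduce the same preparation effects.

We can conclude only that a fluorescent rim remains around clusters after rinsing and drying. It may well include tightly bound polymer, but we can't say that the living matrix is compact or that the spaces between clusters were empty. To map it, we should image unrinsed, hydrated biofilms by confocal microscopy, using a validated, spectrally distinct lectin, with tracer-bead exclusion to reveal unstained gel. Imaging the same fields after rinsing and after drying would then show what was lost or moved.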